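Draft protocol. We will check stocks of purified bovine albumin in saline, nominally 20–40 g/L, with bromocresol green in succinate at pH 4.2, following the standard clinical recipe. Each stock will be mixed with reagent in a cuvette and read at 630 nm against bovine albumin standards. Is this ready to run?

Comments. Globulins can inflate bromocresol green readings, but these stocks contain only albumin.

The pH is inherited from an established recipe, and inherited settings can stop being optimal when the reaction changes format. With this dye dried on filter paper, pH 5 can give a calibration two to three times steeper than pH 4. The reason is unsettled, although a wetted spot need not have the pH of its stock buffer.

That concern requires a move onto paper, and here there is none. Dye, buffer and protein meet in a cuvette, the format for which the recipe was developed. Run it as written.

1. Prepare the reagent at pH 4.2 and the usual buffer strength.
2. Include a reagent blank and standards bracketing 20–40 g/L.
3. Read every cuvette after the same interval, and interpolate the stock concentrations.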